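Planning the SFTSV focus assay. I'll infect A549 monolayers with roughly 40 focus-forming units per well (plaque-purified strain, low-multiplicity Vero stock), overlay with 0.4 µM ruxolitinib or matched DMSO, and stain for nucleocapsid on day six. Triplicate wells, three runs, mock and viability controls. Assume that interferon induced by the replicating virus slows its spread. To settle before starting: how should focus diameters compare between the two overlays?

Focus diameter reflects successive rounds of local spread. Interferon from infected A549 cells protects their neighbours through JAK1-dependent signalling, which ruxolitinib inhibits. A concentration of 0.4 µM should give substantial, though possibly incomplete, inhibition, and the compound is stable enough to remain useful over this assay.

Defective interfering particles could provoke interferon that the standard virus would not. However, plaque purification and low-multiplicity growth limit their accumulation, and roughly 40 infectious units among a whole monolayer make coinfection very rare. Defective particles would have to be in enormous excess to precondition the well, which is unlikely with this stock.

SFTSV NSs also antagonises interferon, potentially leaving little for the drug to relieve. That antagonism operates inside infected cells, however, while uninfected neighbours remain responsive. Given the assumption that interferon slows spread, NSs may limit the size of the difference but should not erase it.

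Foci should therefore be larger under ruxolitinib than under DMSO on day six, provided the monolayers remain healthy. Focus numbers should change much less, although a few otherwise tiny foci may become countable. The magnitude of the increase in diameter has to be measured.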